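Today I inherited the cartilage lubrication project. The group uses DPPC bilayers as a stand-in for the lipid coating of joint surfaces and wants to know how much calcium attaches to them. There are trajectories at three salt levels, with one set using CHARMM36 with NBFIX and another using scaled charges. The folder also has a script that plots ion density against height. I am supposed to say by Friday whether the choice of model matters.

Running that script is tempting, but what would matching curves tell me? Water reaches in among the headgroups, so calcium can sit at phosphate height with its hydration shell intact. NBFIX changes the last short step into contact. It could therefore eliminate much of the attachment and barely alter the plot.

I need distances to oxygens. I'll take every phosphate and ester carbonyl oxygen and flag any calcium closer than 0.325 nm, allowing for periodic boundaries and checking that cutoff against the first radial distribution minimum in both sets. An ion bridging three lipids gets one flag. The time-averaged number of flags, over all DPPC molecules, is my measure.

Equal salt added won't mean equal salt left in solution, so my horizontal axis will be 55.5 M times calcium per water in the most distant slab. Each run supplies one point, provided its ions keep arriving and leaving.

I expect NBFIX to come out well lower. If the group ever mixes in phosphatidylserine, I'll add its carboxylate oxygens and drop that expectation, since the ranking there varies and needs a fresh comparison.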